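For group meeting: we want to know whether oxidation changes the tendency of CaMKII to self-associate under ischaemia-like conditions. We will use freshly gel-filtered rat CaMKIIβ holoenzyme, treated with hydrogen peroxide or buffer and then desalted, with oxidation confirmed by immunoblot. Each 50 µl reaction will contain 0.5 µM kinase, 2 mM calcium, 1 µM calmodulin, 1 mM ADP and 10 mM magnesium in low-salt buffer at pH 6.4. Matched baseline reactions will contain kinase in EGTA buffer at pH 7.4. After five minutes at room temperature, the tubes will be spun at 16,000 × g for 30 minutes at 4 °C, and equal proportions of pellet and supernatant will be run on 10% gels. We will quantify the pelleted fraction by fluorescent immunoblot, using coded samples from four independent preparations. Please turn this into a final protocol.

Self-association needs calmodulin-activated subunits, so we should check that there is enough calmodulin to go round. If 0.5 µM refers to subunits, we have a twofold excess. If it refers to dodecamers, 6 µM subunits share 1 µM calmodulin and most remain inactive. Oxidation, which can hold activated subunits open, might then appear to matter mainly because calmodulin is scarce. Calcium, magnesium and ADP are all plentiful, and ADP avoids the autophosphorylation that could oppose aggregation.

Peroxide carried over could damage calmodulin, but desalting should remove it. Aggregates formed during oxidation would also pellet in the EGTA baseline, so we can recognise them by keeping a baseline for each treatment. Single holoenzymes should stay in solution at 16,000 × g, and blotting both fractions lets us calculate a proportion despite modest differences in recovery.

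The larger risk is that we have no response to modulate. An empty pellet could mean either that β did not associate or that its assemblies were too small to sediment. Could our protocol tell those apart? With one modest spin it could not, even if CaMKIIα pelleted well alongside. General principles cannot say which applies, but limited experimental evidence suggests that β clusters tend to stay suspended at 16,000 × g and come down at 100,000 × g. We can confirm this by taking untreated β, induced and uninduced, through both spins on the first day.

For the experiment itself, we will pre-clear both desalted stocks for 45 minutes at 100,000 × g and 4 °C, then set up the planned mixtures at 0.5 µM subunits. The five-minute incubation will be followed by 30 minutes at that same force and temperature. Matched baselines will measure any free holoenzyme brought down. We will report induced and baseline pelleted fractions for four coded preparations, and test whether oxidation changes the difference between them.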